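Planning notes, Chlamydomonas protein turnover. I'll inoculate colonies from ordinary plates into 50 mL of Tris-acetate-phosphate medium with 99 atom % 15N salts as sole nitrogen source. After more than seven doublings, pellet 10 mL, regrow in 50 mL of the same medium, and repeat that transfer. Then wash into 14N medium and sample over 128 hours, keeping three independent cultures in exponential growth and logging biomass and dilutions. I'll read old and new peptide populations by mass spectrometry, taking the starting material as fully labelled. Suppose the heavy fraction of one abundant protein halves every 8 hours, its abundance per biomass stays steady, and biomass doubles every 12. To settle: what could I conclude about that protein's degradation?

Is the starting material really fully labelled? Seven doublings leave under 1% of the original nitrogen, and two fivefold regrowths cut that to roughly 0.03%. The 1% 14N in the salts only broadens the heavy peptide envelope, which stays well separated from the light one. The assumption is sound.

With abundance per biomass steady, the heavy fraction falls through growth dilution plus degradation, and the rate constants add. Total loss is ln 2/8, or 0.087 per hour. Dilution is ln 2/12, or 0.058 per hour. The difference is 0.029 per hour. As a check, after 24 hours growth alone would leave 25% heavy, whereas 12.5% remains, so half of the old molecules have gone.

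Fit each culture against its own growth record, using mainly the first 40 hours or so, while the heavy signal is still above about 3%.

The protein is being degraded at about 0.029 per hour, a half-life of about 24 hours. Degradation accounts for one third of the decline in heavy fraction, and growth for the rest.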